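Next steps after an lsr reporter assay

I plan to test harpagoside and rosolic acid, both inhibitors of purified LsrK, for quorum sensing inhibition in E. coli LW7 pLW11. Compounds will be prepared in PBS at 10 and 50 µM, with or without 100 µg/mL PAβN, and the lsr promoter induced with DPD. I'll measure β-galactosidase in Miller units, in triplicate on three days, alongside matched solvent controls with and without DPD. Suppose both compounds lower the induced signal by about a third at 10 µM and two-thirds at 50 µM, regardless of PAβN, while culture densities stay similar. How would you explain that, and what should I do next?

An LW7 cell cannot make its own AI-2, so it waits for the added DPD. It imports this, phosphorylates it with LsrK, releases LsrR repression and gradually accumulates β-galactosidase. An inhibitor entering during that period would slow accumulation. The enzyme is stable, so the final reading records the induction history and should survive harvesting. The lack of a PAβN effect suggests that PAβN-sensitive efflux is not limiting, although it does not prove entry.

The cell could also make less reporter because expression in general is impaired, or the compounds could inhibit the finished enzyme. Direct inhibition would have to remove two-thirds of the activity after dilution into assay buffer, against millimolar ONPG. That is unlikely, particularly as harpagoside is a glucoside rather than a galactoside. A general expression loss that large should slow growth, so similar densities argue against it, provided the cells actually grew during exposure. Subtler effects on cAMP-CRP, which this promoter needs, remain possible, but two unrelated LsrK inhibitors giving the predicted response favours their shared target.

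At the stop step, any remaining rosolic acid turns red in carbonate and can inflate the 550 nm correction, lowering Miller units. This could matter with weak signals and heavy carryover, but it shrinks with dilution or washing and cannot explain colourless harpagoside.

The likeliest explanation is dose-dependent inhibition of AI-2-driven lsr expression, with half-maximal effects at roughly 20 to 25 µM, consistent with LsrK inhibition but not proof of it. Next, test both compounds against a DPD-independent lacZ reporter, ideally the same construct in an lsrR deletion, where LsrK inhibitors should lose their effect. Include compound blanks without ONPG and spike the compounds into induced lysate. If those controls are clean, run full dose-response curves and confirm with native lsr transcripts and AI-2 clearance from the medium.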